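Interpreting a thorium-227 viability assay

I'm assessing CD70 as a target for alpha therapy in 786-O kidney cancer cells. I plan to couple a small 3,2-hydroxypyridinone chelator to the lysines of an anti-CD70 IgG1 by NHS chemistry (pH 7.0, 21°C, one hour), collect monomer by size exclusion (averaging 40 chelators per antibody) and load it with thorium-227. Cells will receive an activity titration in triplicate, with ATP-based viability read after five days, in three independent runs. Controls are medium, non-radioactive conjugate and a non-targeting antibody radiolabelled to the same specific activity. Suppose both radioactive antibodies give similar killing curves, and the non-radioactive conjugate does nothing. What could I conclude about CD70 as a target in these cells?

Your comparison tests CD70 only if the finished conjugate still binds it. Random lysine coupling normally works because antibodies are lightly modified, typically with one to a few chelators each. Most binding sites then escape modification, and the protein's charge and folding change little.

Your material is well outside that range. An IgG1 has roughly 80 to 90 lysines, so 40 chelators occupy nearly half of them, and a greater share of the accessible ones. Any exposed lysine in or near the binding loops is likely to be hit. Even without one there, replacing so many positive charges with aromatic chelators can destabilise the antibody and make it sticky. Substantial loss of specific binding is therefore likely. Your controls would miss this, because inactive antibody can still elute as monomer and carry thorium, and the non-radioactive conjugate could be harmless whether it binds or not.

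Killing does not demonstrate binding either. At sufficient activity, thorium-227 and its daughters in the medium will irradiate the cells over five days regardless of the carrier. That background could narrow the gap between the curves, but 786-O cells express abundant CD70, so a functional conjugate should concentrate activity on them and kill at lower added doses.

You could conclude only that this preparation shows no targeting advantage, which leaves CD70's value as a target untested. The likeliest explanation is that over-conjugation has left you comparing two effectively non-targeting antibodies. Remake both with less NHS reagent, aiming for about one or two chelators per antibody. Compare binding of the old and new anti-CD70 conjugates with the unmodified antibody on your cells, and measure the immunoreactive fraction after radiolabelling. Then repeat the titration, including a block with excess unlabelled antibody and ideally a short exposure followed by washing.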